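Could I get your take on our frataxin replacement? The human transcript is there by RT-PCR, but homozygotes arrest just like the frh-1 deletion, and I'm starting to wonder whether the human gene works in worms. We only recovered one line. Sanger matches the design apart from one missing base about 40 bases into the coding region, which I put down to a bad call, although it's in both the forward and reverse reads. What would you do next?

That missing base is almost certainly real, since both reads show it. It would shift the frame at about codon 14, giving a null that still makes transcript, so you haven't yet tested human frataxin.

- Inspect the traces and sequence your donor, correcting it if it shares the deletion.
- Restore the base by injecting balanced heterozygotes with Cas9, a nearby guide and a repair oligo with roughly 35-base arms and silent changes to prevent recutting. If no guide fits, repeat the knock-in with a verified donor.
- Recover two or three independent lines and sequence the whole insert.

If corrected homozygotes still arrest, check for protein by western, since a transcribed cDNA between the native promoter and 3′ UTR may make too little. If it's scarce, try the unc-54 3′ UTR and blot again, as that fix is unproven at frh-1. Then try swapping in the frh-1 mitochondrial targeting sequence to help import.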